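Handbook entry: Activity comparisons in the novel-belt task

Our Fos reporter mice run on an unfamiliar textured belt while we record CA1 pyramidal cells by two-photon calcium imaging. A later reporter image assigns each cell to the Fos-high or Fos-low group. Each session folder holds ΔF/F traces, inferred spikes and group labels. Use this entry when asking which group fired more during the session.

Each trace arises from a cell's spikes and the fluorescence that each spike yields. In slices, that yield is lower in Fos-induced cells, although kinetics and intrinsic electrophysiology are similar. Equal inferred rates therefore suggest extra spikes or altered patterning in Fos-high cells.

1. Image neighbouring induced and non-induced cells under current clamp, evoking counted spikes and bursts. Use our indicator and expression method, because existing evidence is narrow and supplies no transferable correction.
2. Compute g as Fos-high integrated ΔF/F per spike over the Fos-low equivalent. This measures a bias that adding cells cannot remove.
3. If responses are approximately linear, divide the session's high-to-low ratio of integrated ΔF/F per second by g to estimate relative firing. Carry uncertainty across mice, and give a range if g changes with spike count.
4. Run our inference on calibration traces at in vivo noise levels and compare spike recovery between groups, because thresholds can deepen the undercount.
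5. List transient rate, amplitude, duration and integral separately, because event counts overlook longer transients.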